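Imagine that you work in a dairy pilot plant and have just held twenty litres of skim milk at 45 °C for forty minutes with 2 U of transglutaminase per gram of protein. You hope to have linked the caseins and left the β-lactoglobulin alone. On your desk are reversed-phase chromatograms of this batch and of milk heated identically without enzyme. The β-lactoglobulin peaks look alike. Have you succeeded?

Run a non-reducing SDS gel before you answer. Load equal amounts of both milks beside standards, ideally with a few other enzyme doses, and watch the β-lactoglobulin monomer band. If it weakens as the dose rises, you are modifying that protein. Why go to this trouble? After cross-linking, the HPLC peak can hold steady or even swell as the monomer disappears. We think linked products leave the column at the same moment, though that remains unproven. A gel sorts by size, so it pulls those larger products away from the monomer.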